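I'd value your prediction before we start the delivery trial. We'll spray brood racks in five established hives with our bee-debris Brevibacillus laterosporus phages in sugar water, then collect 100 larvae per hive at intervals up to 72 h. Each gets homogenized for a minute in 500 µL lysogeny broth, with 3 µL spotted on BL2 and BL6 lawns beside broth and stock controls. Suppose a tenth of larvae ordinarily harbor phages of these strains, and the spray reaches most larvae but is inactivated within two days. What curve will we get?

Let's put time along the bottom and the percentage of positive larvae up the side. Our lawns can't tell sprayed phages from residents, so we draw a floor at about 10%. Could that floor pass for delivery? With 100 larvae, we'd expect roughly 4 to 16 background positives per hive, while the spray reaches most of them. Background would have to rise severalfold to mimic that, and we have no reason to expect it to. It matters only in the tail, where we might mistake it for persistence.

Next we check detection. We spot 3 µL out of 500, so a larva needs roughly 170 infectious particles to average one plaque, and about 500 to score reliably. A microlitre of spray at, say, 10^7 per mL carries 10,000, so we have room, although lightly dosed larvae will turn negative before their last phage is gone.

So we should get a pulse: about 10% before spraying, a rise to a majority in the early samples, then a decline to about 10% by 48 hours, staying there at 72. If we reach 80% of larvae, the peak will be around 82%. We should take a pre-spray sample from each hive and read the late plateau as resident phage.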